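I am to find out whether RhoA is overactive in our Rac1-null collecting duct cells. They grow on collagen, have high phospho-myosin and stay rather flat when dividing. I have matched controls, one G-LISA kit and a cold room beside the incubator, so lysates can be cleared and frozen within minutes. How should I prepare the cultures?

The usual fear is GTP hydrolysis during handling, but quick, cold processing covers that. My concern is that I would be sampling a whole population to explain something only a few members are doing. Everything unchanged waters down the difference. Geneticists lose cell-type-specific binding signals this way when they pool DNA regions from an entire tissue.

Here, cells nearing division would be outnumbered, and I could wrongly call RhoA normal. In this line, Rac1 loss raises its activity specifically in G2, so I need that fraction by itself.

For each genotype I'll finish three cultures together: vehicle only, a double 2 mM thymidine block for G1/S, and about 9 µM RO-3306 for 16–20 hours for G2. I'll lyse straight from the blocks and compare genotypes within conditions, over three independent experiments.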